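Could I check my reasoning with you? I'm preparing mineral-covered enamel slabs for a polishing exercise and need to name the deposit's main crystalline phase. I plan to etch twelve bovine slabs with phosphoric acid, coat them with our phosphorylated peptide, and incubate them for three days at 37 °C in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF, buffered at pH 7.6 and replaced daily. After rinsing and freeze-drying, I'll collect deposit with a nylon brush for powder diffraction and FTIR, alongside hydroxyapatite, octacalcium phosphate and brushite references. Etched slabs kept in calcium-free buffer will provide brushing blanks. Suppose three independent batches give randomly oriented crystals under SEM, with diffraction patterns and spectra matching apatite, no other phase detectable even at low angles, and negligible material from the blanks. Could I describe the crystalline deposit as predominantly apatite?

The main thing to establish is whether the powder represents the deposit, because the enamel underneath is itself apatite. Etching leaves fragile crystallites that brushing could dislodge, giving a convincing pattern regardless of what grew. Your etched, calcium-free blanks address this directly. They are not a perfect match, since an adherent coating might pull away a little enamel, but negligible blank yield with a soft brush makes it unlikely that substrate dominates the sample. A substantial second phase in the deposit should also remain visible despite minor contamination.

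Octacalcium phosphate is the most plausible alternative, since it can form under these conditions and much of its pattern overlaps that of apatite. However, it has a distinctive reflection near 4.7 degrees two-theta with copper radiation, and you specify that nothing appears at low angles. Collecting a powder reduces the chance that preferred orientation hides this peak, and FTIR provides a complementary check. Brushite would give its own strong reflection near 11.6 degrees. Your pH and fluoride also favor apatite as the eventual product.

Sample handling could in principle convert a precursor, but rinsing and freeze-drying are unlikely to turn a mainly different crystalline phase wholly into apatite. Amorphous calcium phosphate or peptide could be present without sharp reflections, yet your claim concerns only the crystalline fraction. Likewise, these measurements may not separate hydroxyapatite from partly fluoridated or carbonated forms, but the word apatite covers them all. Random crystal orientation would undermine a claim of enamel-like regrowth, though it has no bearing on the name of the phase.

Given the results you describe, I would go ahead as planned and call the crystalline deposit predominantly apatite. I am quite confident in that reading. The remaining risk is a small amount of another phase below your detection limit, which the word predominantly already allows for, and I see no reason to add further work for a polishing exercise.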